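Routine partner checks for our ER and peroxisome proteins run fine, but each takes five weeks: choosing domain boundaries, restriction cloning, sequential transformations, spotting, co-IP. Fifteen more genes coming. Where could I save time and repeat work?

I'd run all fifteen as one batch and replace sequential transformations with mating, which could bring the yeast results down to about three weeks for the set.

- Choose all boundaries in one sitting using AlphaFold and topology predictions, keeping a full-length version too, since membrane segments can carry the binding site.
- For tail-anchored proteins, start with full-length N-terminal GAL4 fusions and test anchor deletions alongside. Intact proteins can work where deletions give nothing, so this may save recloning. Include an unrelated tail-anchored control from the same membrane.
- Order synthetic fragments with shared Gibson overlaps, or use Gateway entry clones, so each insert serves both yeast and co-IP vectors.
- Keep baits and preys as frozen arrays in opposite mating types, checking autoactivation once per bait. Then mate and pin in 96-well format.
- Build co-IP constructs alongside, but run only positives and important negatives.

Use split-ubiquitin for multipass proteins and for anchored pairs that stay blank. Include one established pair to validate the new workflow.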